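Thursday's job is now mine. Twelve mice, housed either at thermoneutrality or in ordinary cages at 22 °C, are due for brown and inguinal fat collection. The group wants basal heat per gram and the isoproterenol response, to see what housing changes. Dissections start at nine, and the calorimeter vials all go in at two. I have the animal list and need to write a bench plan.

A hasty result would understate basal heat and overstate brown fat's drug response, because I would have put the morning's tissue on ice. Brown fat can lose about half its baseline that way, even in BIOPS preservation buffer, and warming up in the instrument does not repair it. Isoproterenol would still drive it to roughly full output, so I would think all was well.

My main decision, then, is to keep the tissue warm and fed.

1. Before nine, I will bring high-glucose DMEM with stabilized glutamine, HEPES and 1% bovine serum albumin to 37 °C.
2. I will alternate housing groups, cutting brown pieces of 4–22 mg and inguinal pieces of 40–175 mg. I need the same inguinal region each time, since regions differ after cold exposure.
3. Every piece goes immediately into the medium and stays at 37 °C. My longest wait is five hours, inside the six-hour limit.
4. I will save mice from both groups until just before loading, as fresh comparators.
5. I will weigh each piece and load it into assay DMEM. For a 200 µL fill, medium in µL is 200 minus mass in mg, so a 15 mg piece gets 185 µL. This keeps oxygen availability comparable.
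6. Isoproterenol goes into the designated vials just before sealing, followed by about 45 minutes of equilibration.
7. I will subtract medium-only blanks and calculate heat per gram over a shared window, ending before any cumulative curve flattens. Inguinal fat needs watching here.

Before comparing housing groups, I will divide the earliest tissue's basal output by that of matching fresh tissue, depot by depot, and calculate confidence intervals. A tight interval around one would reassure me. Warm holding rests on little data, so a modest loss is possible.

If the schedule threatens to exceed six hours, I will split the session. Leaving tubes at room temperature is untested, so I will not treat that as a compromise.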